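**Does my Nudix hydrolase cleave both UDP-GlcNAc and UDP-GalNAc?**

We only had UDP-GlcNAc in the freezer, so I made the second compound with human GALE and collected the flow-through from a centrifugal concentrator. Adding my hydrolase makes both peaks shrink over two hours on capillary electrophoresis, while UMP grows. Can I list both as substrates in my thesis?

**Best answer:** Listing both now could credit your hydrolase with a substrate it never touches. Any GALE in the flow-through would convert the ignored isomer into the cleaved one, emptying both pools. UMP cannot settle this, because either reaction releases it.

Put extra UDP-GlcNAc into some flow-through without hydrolase and look for epimerisation over two hours. If it occurs, try a different cleanup and check again. Once the material tests inactive, repeat the digestion and resolve GlcNAc 1-phosphate from GalNAc 1-phosphate. List each substrate only if its own sugar phosphate appears.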